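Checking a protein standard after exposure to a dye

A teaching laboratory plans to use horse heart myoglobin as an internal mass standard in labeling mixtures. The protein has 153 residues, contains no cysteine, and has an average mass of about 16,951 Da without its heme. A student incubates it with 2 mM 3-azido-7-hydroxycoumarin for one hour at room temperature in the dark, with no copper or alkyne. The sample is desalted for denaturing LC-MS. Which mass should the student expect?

Expect unmodified apomyoglobin at about 16,951 Da. An aryl-type azide at millimolar concentration can modify a protein within an hour, even without copper or alkyne, when the protein has a reactive free cysteine. Such a sample needs two extra entries in its mass table: a sulfenamide at the azide mass minus 28.01 Da, and sulfur loss at −32.06 Da. Myoglobin from horse heart has no cysteine, so there is no thiol to attack the azide and neither entry applies. Deconvolute as usual and compare the result with the untreated standard.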